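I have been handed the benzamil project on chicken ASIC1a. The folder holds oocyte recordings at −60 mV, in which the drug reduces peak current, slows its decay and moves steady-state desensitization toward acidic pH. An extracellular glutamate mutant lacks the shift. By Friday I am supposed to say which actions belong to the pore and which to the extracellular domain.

The usual answer gives block to the pore and all gating effects to the mutated site, but a mutation can erase an effect by disrupting desensitization without touching binding. In ASIC3, amiloride's steady-state shift nearly disappears at positive voltage as block weakens, while its slowing of decay persists. Benzamil is also cationic, so I need a separate voltage test for each effect.

I will work at −70 and +50 mV, with matched calcium and same-day controls. From pH 8, I will condition for 20 seconds with or without drug, then test drug-free at pH 6, checking longer conditioning too. I will fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], with n free, and compare control-minus-drug midpoints. Block and decay get their own measurements at both voltages.

A shift that fades with block would suggest a pore contribution, whereas one that persists would suggest a site outside the membrane field. I also need the mutant's drug-free curve, since a displaced baseline would make it ambiguous. I cannot assume this channel and drug behave like ASIC3 and amiloride.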